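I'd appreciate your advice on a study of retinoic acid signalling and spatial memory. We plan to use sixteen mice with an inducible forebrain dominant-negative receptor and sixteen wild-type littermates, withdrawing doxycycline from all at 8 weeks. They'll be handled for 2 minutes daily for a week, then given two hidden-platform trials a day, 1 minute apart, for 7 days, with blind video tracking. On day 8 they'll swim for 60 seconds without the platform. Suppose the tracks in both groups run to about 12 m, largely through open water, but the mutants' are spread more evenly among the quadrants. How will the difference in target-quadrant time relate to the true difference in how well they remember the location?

Quadrant time can misrepresent memory when one group swims poorly, floats or hugs the wall, so I would look there first. Your tracks largely answer that concern. Twelve metres in 60 seconds is about 20 cm/s, a normal mouse swimming speed, and both groups cover that distance mainly in open water. A motor or anxiety difference large enough to flatten the quadrant preference should have shortened the paths or pushed them to the edge.

A subtler possibility is that the mutants remember the location but give up sooner when the platform is missing. They would have to abandon it very early to produce an even spread over a single minute on their first probe. That is less likely than weaker spatial memory, and you can check the first 20 to 30 seconds of the existing tracks.

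The scale also has a floor at the chance level of 25%. If the wild types barely learned, a real deficit would be compressed, but fourteen trials over a week are usually enough to build a preference, and their more concentrated searching indicates that they did.

I would expect the difference in target-quadrant time to reflect the true difference fairly, in direction and approximate size, with wild types clearly above 15 seconds and mutants closer to it. You can read that as poorer memory for the location, though seconds are not a strictly proportional measure of memory strength. The probe alone won't tell you whether the mutants learned less or retained less, so read it alongside the training curves.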